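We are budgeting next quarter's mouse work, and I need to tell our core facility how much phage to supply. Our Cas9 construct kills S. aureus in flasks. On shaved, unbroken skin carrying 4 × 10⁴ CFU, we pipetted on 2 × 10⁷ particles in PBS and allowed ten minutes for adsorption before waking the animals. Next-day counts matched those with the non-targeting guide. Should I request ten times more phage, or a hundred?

Hold the order and retest your present dose in hydrogel. PBS dries on skin in around 15 minutes, and adsorption alone may not suffice, because cells probably need water to express Cas9. Stir 10 µL at 2 × 10⁹ particles/mL gently into 40 µL of sterile, antimicrobial-free, phage-compatible gel. Spread it over the patch, and verify that it stays wet for your flask killing time. Support for this is limited, so compare targeting and non-targeting phage within both gel and PBS. Budget for higher doses only if moist sites also show no killing.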